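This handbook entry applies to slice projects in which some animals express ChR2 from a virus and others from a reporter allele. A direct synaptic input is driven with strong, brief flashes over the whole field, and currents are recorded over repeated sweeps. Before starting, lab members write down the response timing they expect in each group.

Strong wide-field light should fire even weakly expressing axons reliably, although later.

1. Predict a longer mean latency for reporter animals, because reaching threshold probably takes longer.
2. Predict similarly low jitter in both groups. Scaling it up with latency is mistaken, because a repeated delay leaves the standard deviation unchanged.
3. At matched light power, calculate each cell's mean and standard deviation from single-sweep onsets, because averaged traces conceal scatter.
4. Compare the two measures separately, with confidence intervals, because the evidence for similar jitter is limited to one pathway.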